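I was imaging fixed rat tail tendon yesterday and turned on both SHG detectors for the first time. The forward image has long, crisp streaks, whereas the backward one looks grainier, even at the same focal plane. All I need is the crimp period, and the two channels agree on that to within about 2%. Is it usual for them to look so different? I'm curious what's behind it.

Yes, that's entirely usual for tendon, and with agreement within 2% you can use either channel for crimp period.

The difference arises because SHG is coherent, so waves from neighboring collagen molecules add or cancel according to their phase. In the forward direction they stay in step over a comparatively long distance, and thick, aligned fibrils and bundles build up strong, continuous streaks. In the backward direction they fall out of step within roughly a hundred nanometers or less. That channel therefore favors thin fibrils, edges and small irregularities in packing, and interference between those sources makes it grainy. It also collects some forward light scattered back by the tissue, increasingly so in thicker samples.

Crimp is a waviness of whole bundles over tens to hundreds of micrometers, far larger than the structures behind that texture, so both detectors see the same period.

I'd measure on the forward images, since they're crisper, and stick with that channel throughout. Measure along the fascicle axis across five or more cycles if you can, and mount without tension, as stretching flattens crimp. If you use an intensity profile or FFT, check it once against the visible waveform, because brightness can peak twice per cycle and give half the true period in both channels.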